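Glance at a neuron's growing tip stained with fluorescent DNase I, and you might take all the glow for unpolymerized actin. But the probe also binds filament ends and mitochondria, probably making the center look richer than it is. Sister cells, emptied of soluble actin before fixation, show how much other signal remains.

Chemists grafting polymer onto dissolved cellulose can be similarly misled. When they add water to collect their product, it closes around separate crosslinked polymer particles. These survive washing and register in the infrared spectrum as graft. In both cases, a signal named for one thing has several sources.

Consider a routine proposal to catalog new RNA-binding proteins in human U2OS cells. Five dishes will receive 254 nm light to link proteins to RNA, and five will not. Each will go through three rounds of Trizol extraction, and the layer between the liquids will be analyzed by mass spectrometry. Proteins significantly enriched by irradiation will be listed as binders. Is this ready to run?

Here too, everything collected is read as one species, which exaggerates that species unless the control contains equal amounts of the others. Free protein accompanies the linked complexes, much as particles accompany cellulose, and the spectrometer counts both.

The earlier remedies don't transfer neatly. The particles can be spun out beforehand, whereas free protein can still dominate after six extractions. And sister cells processed separately won't reveal the background, because recovery of free protein itself rises with irradiation. The catalog would include convincing, reproducible nonbinders.

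The plan therefore needs two changes. Grow the cells with heavy or light amino acids, irradiate one population, and combine equal amounts before extraction, so that free protein from both is carried along alike. Then save some material before protease digestion and immunoblot equal portions with and without RNase. Attached RNA slows a protein in a gel, so list a candidate as a binder only when destroying the RNA strengthens its band at the normal position.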